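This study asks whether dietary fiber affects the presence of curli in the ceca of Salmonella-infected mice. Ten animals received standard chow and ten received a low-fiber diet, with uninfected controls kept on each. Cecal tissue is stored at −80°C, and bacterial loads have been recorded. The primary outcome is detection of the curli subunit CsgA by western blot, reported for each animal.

CsgA bands arise when curli fibers come apart into subunits small enough to enter the gel. In gut tissue, the single formic acid treatment used for cultures can leave fibers in the well, mimicking absence. Every washed, SDS-insoluble pellet will therefore undergo three cycles of fresh 90% formic acid, freezing (−80°C, 1 hour) and lyophilization (24 hours). Transfers will include the wells. Monomer (15–17 kDa) or dimer absent from controls will count as positive. Samples reacting only at the well will receive additional cycles before classification.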